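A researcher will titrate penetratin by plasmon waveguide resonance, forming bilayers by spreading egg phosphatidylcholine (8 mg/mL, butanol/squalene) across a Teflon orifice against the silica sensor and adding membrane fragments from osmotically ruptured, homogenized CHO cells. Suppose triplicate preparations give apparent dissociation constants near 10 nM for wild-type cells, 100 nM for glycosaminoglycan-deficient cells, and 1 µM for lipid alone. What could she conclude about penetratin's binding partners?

The tenfold steps are informative provided the titrations reflect binding, so I would first check whether peptide runs out. As a rough estimate, a bilayer a few millimeters across contains tens of picomoles of lipid and might bind a picomole of peptide or less at high-affinity sites. A chamber of 0.5 to 1 mL at 10 nM holds 5 to 10 picomoles. Depletion should therefore be modest, although adsorption to the walls could add to it. It would mainly make the tightest binding look weaker, narrowing the observed gap.

Delivery is also slowest at low concentrations. Penetratin diffuses across 100 µm in roughly a minute or less, but across an unstirred millimeter in about an hour, so each addition needs mixing and a stable plateau. Reading too early would again tend to understate the wild-type affinity, and is unlikely to create this ordering. Differences in the amount of membrane incorporated should mostly change signal amplitude, rather than shift the midpoint tenfold.

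The comparison with lipid alone needs more care. Egg phosphatidylcholine is zwitterionic, whereas cell fragments bring anionic lipids, sialylated molecules and proteins. For a peptide with about seven positive charges, a tenfold affinity gain requires only about 6 kJ/mol, which modest surface charge could readily supply. That step therefore needs no specific receptor. The two cell preparations share most of those components, making their comparison the more specific one.

She can reasonably conclude that glycosaminoglycans contribute substantially to penetratin's high-affinity membrane binding, improving apparent affinity about tenfold. They are not essential for binding, since deficient membranes still bind about ten times more tightly than phosphatidylcholine, which itself binds weakly. The remaining partners are unidentified and could simply be anionic lipids. The constants describe whole membrane surfaces rather than individual molecular complexes, and they do not establish which interactions drive uptake.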